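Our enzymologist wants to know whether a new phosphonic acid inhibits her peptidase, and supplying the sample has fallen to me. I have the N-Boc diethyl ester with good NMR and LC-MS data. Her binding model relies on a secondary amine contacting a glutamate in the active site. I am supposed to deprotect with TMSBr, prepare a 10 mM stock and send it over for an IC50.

That secondary amine will be unmasked alongside two equivalents of ethyl bromide from the esters. It can be ethylated at room temperature even if I add no base, because I cannot count on full protonation in dry TMSBr. Her IC50 would then describe a mixture altered at the very nitrogen she cares about, and simple desalting would probably leave that mixture intact.

I will prevent this during the reaction by including 3-mercaptopropyl silica and triethylamine, at three to four equivalents each of thiol and base. Triethylamine by itself could make matters worse. Both go into dry acetonitrile with the substrate under nitrogen, followed by about eight equivalents of TMSBr on ice. Once cleavage is complete at room temperature, I can filter away the trapped ethyl groups, evaporate, hydrolyze in aqueous methanol and remove the salts by ion exchange.

Support for this recipe is narrow, so I will pilot it. Before making her stock, I will look for a species 28 mass units high. Methylene protons near 3.2 ppm would indicate N-ethyl, whereas 3.9 ppm would indicate leftover monoester.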